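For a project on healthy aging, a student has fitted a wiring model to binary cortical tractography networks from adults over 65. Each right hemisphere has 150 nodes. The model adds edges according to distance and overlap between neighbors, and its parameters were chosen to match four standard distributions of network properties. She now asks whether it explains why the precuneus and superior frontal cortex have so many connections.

These matrices arise from streamlines that mostly end near where they start, weaving neighboring nodes into triangles. A minority travel far and help make certain regions hubs.

Now imagine exchanging edges for unused ones of equal length. Short exchanges break up the triangles and alter the clustering distribution. Long exchanges disturb fewer triangles but transfer more hub status between regions. The standard fitting criterion, max(KS), sees only the widest cumulative gap across degree, clustering, betweenness and length. It therefore objects more to the short exchanges, although her question depends more on the long ones.

She needs quantities that retain anatomical identity. Let E and G be the empirical and generated edge sets within a length band. Recovery is |E ∩ G|/|E|, and the false fraction is 1 − |E ∩ G|/|G|. She should compute both with boundaries near 30 and 90 mm, then compare the model's degree rank correlation with that between participants at matched density.

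If long-edge recovery and degree agreement are poor, the hubs remain unexplained, however low the fitting score.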